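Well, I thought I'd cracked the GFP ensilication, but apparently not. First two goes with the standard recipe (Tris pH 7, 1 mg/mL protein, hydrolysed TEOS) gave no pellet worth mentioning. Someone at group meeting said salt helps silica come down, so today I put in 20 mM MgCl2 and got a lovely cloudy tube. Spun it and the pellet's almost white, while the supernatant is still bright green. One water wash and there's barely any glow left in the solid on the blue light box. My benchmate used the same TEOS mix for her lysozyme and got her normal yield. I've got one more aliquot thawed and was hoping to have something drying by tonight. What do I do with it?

Keep that aliquot on ice while you test glycine in place of Tris on today's green supernatant. Ordinary GFP is negative at pH 7, like silica, whereas lysozyme is positive and gathers silica around itself. The magnesium brought down silica without the GFP. Glycine can greatly improve capture of mildly acidic proteins, but it isn't certain for GFP, so check first.

1. Make 50 mM glycine, pH 7.4, with no Tris or additives.
2. Respin the supernatant and desalt most of it into the glycine to remove the Tris and magnesium. Desalt the rest into 50 mM Tris, pH 7. Some silica may remain, but it will do for a quick screen.
3. Take 200 µL of each, adding 20 mM CaCl2 to the Tris tube as a fallback, since calcium can capture protein better than magnesium. Add freshly hydrolysed TEOS at your usual ratio and watch the pH, as glycine barely buffers here.
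4. Mix for an hour, spin, wash once and check on the light box. You want a pale supernatant and a pellet that stays bright. Wash again with buffer containing 0.5 M NaCl, which should strip GFP that's merely stuck on the outside.
5. Desalt your aliquot into the best buffer that passes and run it, leaving out the MgCl2. Rinse with water and dry it in the dark at room temperature. It should be drying in three to four hours.

If both fractions go dim, check the pH, since acid from the TEOS mix can quench GFP. Keep all the supernatants, as anything green is worth recovering.

If neither passes, a polycation should bind both GFP and silica. Borrow some polyallylamine or branched PEI, make a 10 mg/mL stock at pH 7 and screen 0, 0.1, 0.3 and 1 mg/mL in Tris for 20 minutes. Use the lowest dose that passes. Polylysine is also worth trying, with spermine a weaker option.

If you can't find a polymer or none works, try trapping it in a bulk gel, which doesn't depend on charge. Evaporate most of the ethanol from some hydrolysed TEOS, then mix one part with about four parts supernatant buffered with 100 mM Tris, pH 7.5. If it sets and stays green after washing, repeat with the aliquot and dry that tonight, though you'll get glassy pieces to grind. Otherwise, your GFP will be fine for several days in the fridge.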